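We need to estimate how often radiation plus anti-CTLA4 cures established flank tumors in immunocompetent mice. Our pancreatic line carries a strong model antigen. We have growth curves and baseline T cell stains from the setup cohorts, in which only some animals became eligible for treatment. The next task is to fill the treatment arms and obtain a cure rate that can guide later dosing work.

1. Implant 2.5–5 million cells subcutaneously and inject 200 µg of depleting anti-CD8 intraperitoneally, on day 0 only. This can yield tumors in all recipients, whereas extra cells still face early CD8 attack.
2. Reserve undepleted mice for identical therapy, allowing for failed grafts. This comparison is essential, because even a short interruption of immunity at implantation can prevent cures by this combination.
3. Bleed within a few days and then weekly, using a noncompeting CD8 stain, so that masked cells are not scored as missing.
4. Start therapy around day 21, or later within humane endpoints if recovery lags. By then, expect restored CD8 counts and a rich infiltrate bearing exhaustion markers.
5. Stain tumor-specific CD8 cells from both groups for the residency marker CD103, since normal numbers can conceal a missing resident population.
6. Report the two cure rates separately. Fewer cures after depletion would suggest that the setup understates the therapy.

Starting this combination three weeks after anti-CD8 has not been tested, so failure is a risk that steps 2 and 5 let you check.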